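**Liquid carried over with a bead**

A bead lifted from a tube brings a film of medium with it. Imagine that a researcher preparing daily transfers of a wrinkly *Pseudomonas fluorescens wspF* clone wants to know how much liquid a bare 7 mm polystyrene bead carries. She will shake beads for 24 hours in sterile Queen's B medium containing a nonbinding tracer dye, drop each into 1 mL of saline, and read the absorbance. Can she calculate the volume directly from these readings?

She can. The identity of attached cells matters when beads are grown with a wrinkly culture and the resulting count or biomass is assigned to the mutant, because such a culture can also contain smooth cells. Here the medium is sterile. No stock supplies cells, and no population grows in which variants could arise. The signal comes from dye in the transferred liquid.

The calculation is therefore an ordinary dilution. Let A₀ be the blank-corrected absorbance of the dyed medium, and A that of the saline after it receives the bead. If the bead carries a volume v into a saline volume V, conservation of dye gives

A₀v = A(V + v),

which rearranges to

v = AV / (A₀ − A).

When the film is tiny compared with the saline volume, this is close to AV/A₀. She should set V to 1,000 µL, calculate v for each replicate bead, and report the mean and standard deviation as microlitres carried per bare bead.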